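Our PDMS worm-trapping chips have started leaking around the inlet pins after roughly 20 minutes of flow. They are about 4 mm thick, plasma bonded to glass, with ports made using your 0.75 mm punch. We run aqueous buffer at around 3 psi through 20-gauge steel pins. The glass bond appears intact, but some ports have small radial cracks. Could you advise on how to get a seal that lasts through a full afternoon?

The cracks are the likely leak path. A 20-gauge pin is about 0.91 mm across, so it can split a 0.75 mm port, especially a ragged one. Your 3 psi is modest.

On fresh chips, try smooth, blunt 21-gauge pins (about 0.82 mm), or 22-gauge if they fit snugly. Punch straight through in one stroke with a sharp punch on a soft backing, wet the pins, and insert them about 3 mm. Tape down the tubing so it cannot lever them sideways.

Inspect the ports before inserting pins. Cracks already present suggest a dull punch or brittle PDMS, so replace the punch and use a 10:1 mix cured around 65°C.

To rescue existing chips, dry them and cure a collar of PDMS around each pin. Test with dyed buffer at 5 psi for an hour before loading worms.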